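Can a tissue be alive and responsive, yet too poorly supplied to do its job? An isolated mouse muscle stretched in buffer with glucose and amino acids turns on growth signals without detectably making extra protein. In complete medium it does both, possibly thanks to nutrients that nobody has identified. Providing the obvious inputs does not establish that a bath is sufficient.

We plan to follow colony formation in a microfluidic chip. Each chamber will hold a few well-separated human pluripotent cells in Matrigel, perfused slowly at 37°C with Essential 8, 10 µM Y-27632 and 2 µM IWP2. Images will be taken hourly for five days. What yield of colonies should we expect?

Our defined medium stands where the buffer did, and founding a colony is the demanding task. Yield may be low for reasons that we would wrongly assign to shear or illumination.

Unlike the muscle workers, we have a candidate ingredient. Essential 8 contains no albumin, and in dishes Y-27632 alone can leave sparsely embedded cells dying. Adding albumin can raise survival to about the CloneR level, by an untested mechanism. Experience differs among labs, and the benefit on a chip needs confirming.

1. Make the seeding medium with 1% serum albumin alongside 10 µM Y-27632 and 2 µM IWP2.
2. Load the cells in it with Matrigel, and perfuse it for the first 24 hours.
3. Run triplicate chips against Y-27632 alone and 10% CloneR, and compare colonies per cell loaded before altering the hardware.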